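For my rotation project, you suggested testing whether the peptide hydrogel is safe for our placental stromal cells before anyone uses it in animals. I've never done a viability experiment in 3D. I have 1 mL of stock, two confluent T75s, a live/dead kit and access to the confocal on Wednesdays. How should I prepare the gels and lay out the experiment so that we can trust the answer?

Compare cells in peptide with the same cells in collagen at days 1 and 7. I'm assuming an acidic 1% stock like PuraMatrix, so check the label and practice once without cells.

1. Cast on a Tuesday so both readings fall on Wednesdays. One flask is plenty, so split the other for repeats.
2. Bath sonicate the stock for 30 minutes and spin out bubbles. Wash cells in sterile 10% sucrose and resuspend at 2 million per mL.
3. Mix equal volumes and immediately pipette 30 µL gels into glass-bottom wells. Gently add medium, changing it twice within 30 minutes to clear the acid. Don't neutralize the stock with NaOH first, as that clumps the peptide and can increase cell death. Feed every two days.
4. Make three peptide and three collagen gels per time point, plus a dead control (70% ethanol, 30 minutes) and a cell-free gel for background. Three independent runs should use about 600 µL of stock.
5. Rinse out serum and stain for 30 to 45 minutes, typically with 2 µM calcein AM and 4 µM ethidium homodimer.
6. Take three stacks per gel at fixed settings, including the center, and count at least 200 cells. Record cell density too, since dead cells wash away.

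Treat each run as one replicate. Viability above 80% and close to collagen is reassuring, even if cells stay round. Poor day 1 survival usually means rough mixing or too long in unbuffered peptide, which you can check by seeding onto prewashed gel.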